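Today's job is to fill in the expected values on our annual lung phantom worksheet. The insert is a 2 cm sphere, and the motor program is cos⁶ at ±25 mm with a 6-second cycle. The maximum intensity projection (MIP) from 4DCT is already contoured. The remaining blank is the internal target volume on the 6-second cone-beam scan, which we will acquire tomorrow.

My instinct is to take the MIP and trim a little for inhale. But the sphere rushes through most of its path, leaving too few views there to form anything contourable. The loss comes as a cliff: a full envelope through ±10 mm, then little beyond the exhale sphere from ±15 mm. I'll enter 1.2 × π × 2³/6, roughly 5 cc or under a third of the MIP, and label it an incomplete envelope. That rule comes from one scanner model, so tomorrow I'll also run ±10 and ±15 mm.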